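What else disappears when we clean up a dataset? To compare bacterial isolates, the program SKA2 normally ignores short sequences read fewer than five times. This removes errors, but in shallow data it also removes many real differences, making isolates seem more closely related than they are. Any fixed test of credibility risks this when truth and noise can both be faint.

Try the following exercise.

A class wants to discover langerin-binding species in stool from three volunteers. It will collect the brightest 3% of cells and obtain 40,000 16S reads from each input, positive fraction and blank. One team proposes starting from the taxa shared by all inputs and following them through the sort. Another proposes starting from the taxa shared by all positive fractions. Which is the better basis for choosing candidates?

To solve this, ask which real binders could never qualify. The first team's test of credibility is detection before sorting. Rare organisms correspond to the thinly read sequences, and contaminant DNA to the errors. Both get removed, although sorting can make a rare binder plainly visible. Langerin would then appear to recognise a narrower range of bacteria than it does.

The second basis is better, but unlike a count cutoff, the enrichment calculation cannot just be relaxed: an input of zero supplies no denominator. Divide the candidates accordingly. Score those detected in all inputs and above 0.1% in at least two. Keep those seen only after sorting on an unscored list, demoting any with similar levels in blanks. Even a likely intruder from skin or soil may bind specifically, so grow pure cultures from both lists. Count a species as a binder when 20 µg/mL mannan and 10 mM EGTA each reduce its staining.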